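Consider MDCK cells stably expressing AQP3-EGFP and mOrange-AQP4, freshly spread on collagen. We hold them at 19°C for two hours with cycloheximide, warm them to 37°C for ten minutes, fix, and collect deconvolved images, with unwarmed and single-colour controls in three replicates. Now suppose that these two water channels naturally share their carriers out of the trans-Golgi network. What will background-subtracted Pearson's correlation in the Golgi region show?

Let's follow the timing. At 19°C, cargo collects in the trans-Golgi network while cycloheximide stops resupply. Emptying takes roughly tens of minutes after warming, so at ten minutes we should have plenty left, alongside emerging carriers.

Will we see both colours? mOrange matures over a couple of hours at 37°C, more slowly than EGFP, so perhaps only a quarter to a half of this young cohort will glow. Pearson's correlation ignores a uniform difference in brightness, though, and the Golgi concentrates many molecules. We would lose the correlation only if orange approached the noise, which the unwarmed cells will reveal.

Could the tags separate the proteins? They would have to mask a sorting signal or cause clustering. Both are essentially monomeric, and they sit opposite the known basolateral signals, which are N-terminal in AQP3 and C-terminal in AQP4. That makes rerouting unlikely.

We should therefore see a strongly positive correlation, below one because of noise, that stays near the unwarmed value after release. That fits shared carriers, although it would not prove sharing, since our roughly 200 nm resolution can also merge neighbouring Golgi domains.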